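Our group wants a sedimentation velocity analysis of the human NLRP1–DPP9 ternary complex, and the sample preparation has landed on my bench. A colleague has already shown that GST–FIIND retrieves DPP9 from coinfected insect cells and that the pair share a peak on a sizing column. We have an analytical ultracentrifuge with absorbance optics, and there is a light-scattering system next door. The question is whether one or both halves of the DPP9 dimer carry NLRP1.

The obvious move is to repeat that purification and spin the peak. But the ternary complex takes a complete FIIND plus a second, free UPA, and nothing in that culture provides much of it. FIIND cuts itself without coming apart. My colleague has probably seen FIIND simply docking on DPP9.

Changing instruments cannot make up for an absent subunit. With a binary Kd of some 2–4 µM, a free FIIND concentration F of 0.5 µM gives F/(Kd + F) of around 0.15. A dilute sample would sediment mostly as empty DPP9 dimer, just as it would appear on SEC–MALS.

My first task is therefore to clone SUMO–UPA, with nothing between SUMO and residue 1213. The insect cells will remove SUMO themselves, giving UPA the correct N-terminus to reach into the active site. I will combine that virus with those for DPP9 and protease-cleavable GST–FIIND (1064–1376). I prefer M1184V because it stays monomeric, whereas wild-type oligomers would add misleading fast species.

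Next come glutathione capture, tag removal and gel filtration, where I will avoid pooling the void or oligomers. I will treat a culture without SUMO–UPA identically. Outcomes elsewhere have been inconsistent, so I want to see the dependence myself.

Before spinning, I will take both samples next door for SEC–MALS at 0.5–1 mg/ml. The complete mixture should give a split peak, whose parts I will fit independently. Counting 200 kDa for the dimer, 35 for FIIND and 18 for UPA, one loaded side predicts 253 kDa and two predict 306. I expect about 250–265 at the front, and 190–200 for the control.

Then I will centrifuge both at several matched concentrations and look for a faster species that requires added UPA. I will report loading together with concentration, since overlapping peaks only suggest a stoichiometry and occupancy could shift in the centrifuge cell.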